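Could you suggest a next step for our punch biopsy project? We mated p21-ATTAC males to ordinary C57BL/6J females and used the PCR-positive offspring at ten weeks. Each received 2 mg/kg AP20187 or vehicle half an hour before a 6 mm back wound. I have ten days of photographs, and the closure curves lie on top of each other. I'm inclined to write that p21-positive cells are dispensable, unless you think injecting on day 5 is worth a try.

Those wild-type mothers make every carrier heterozygous, and one copy may kill too weakly at this dose. Your null is therefore inconclusive. Mate carriers together, identify the homozygous quarter with a copy-number assay, and repeat both treatments alongside heterozygotes. Keep your injection time, because stored mRNA yields p21 within about 1.5–3 hours and the cells matter most early. Judge closure on the first three days. Labs disagree on this, and the dosage evidence is thin, so check killing in each genotype by staining day 1 dermis for p21 protein.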